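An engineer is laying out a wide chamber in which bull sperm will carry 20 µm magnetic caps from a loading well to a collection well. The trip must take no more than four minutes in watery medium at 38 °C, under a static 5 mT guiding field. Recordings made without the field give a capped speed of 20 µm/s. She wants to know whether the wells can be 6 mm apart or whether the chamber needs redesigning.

**1. Is the proposed spacing plausible?**

Yes. Using the recorded speed gives 20 × 240 = 4,800 µm and suggests a redesign, but guidance can itself make capped sperm faster. Her planning speed should be 1.6 × 20 = 32 µm/s, which gives about 7.7 mm of path in four minutes.

**2. Why would a drag calculation overlook that extra range?**

It assumes an unchanging stroke, whereas real tails respond when the head is constrained. Under the field, the beats come just as often but each produces more travel, probably through a waveform change caused by restrained yaw. The benefit levels off, so doubling the field would add little range.

**3. What must she measure before fabrication?**

She needs the actual progress toward the collection well at 5 mT, because the multiplier is tentative and corkscrew paths waste distance. She should track swimmers with the field off and on, check empty caps for drift, and divide displacement along the well-to-well direction by elapsed time. The layout works for cells that sustain at least 6,000/240 = 25 µm/s in that direction.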